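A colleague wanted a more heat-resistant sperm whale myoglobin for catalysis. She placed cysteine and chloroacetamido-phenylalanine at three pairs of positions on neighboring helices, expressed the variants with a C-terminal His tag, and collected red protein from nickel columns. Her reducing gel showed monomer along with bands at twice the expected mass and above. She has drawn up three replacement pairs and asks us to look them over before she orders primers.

Dimer and oligomer bands can appear even at good staple sites when myoglobin carrying this electrophile is His-tagged and nickel-purified. Her gel therefore cannot rule out these positions. The primers she needs are ones that insert TAA before the tag.

She should lyse the new cultures in 20 mM potassium phosphate, 10 mM NaCl, pH 6.0, bind the cleared lysate to SP Sepharose Fast Flow, and run a linear gradient to 500 mM NaCl over 60 minutes at 1 mL/min. Fractions free of truncated protein should be concentrated, left overnight near pH 8.5 to encourage closure, and exchanged into 50 mM potassium phosphate, pH 7.0.

Only then should she score the sites. A long-range staple runs ahead of the parent on SDS-PAGE, and a 36 Da loss confirms the bond. Superdex 75 can remove leftover dimer before she measures melting temperature, heme retention and activity.

Why the tagged route causes trouble is unknown, and the evidence is narrow. Running her old and new preparations side by side will show whether it mattered here.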